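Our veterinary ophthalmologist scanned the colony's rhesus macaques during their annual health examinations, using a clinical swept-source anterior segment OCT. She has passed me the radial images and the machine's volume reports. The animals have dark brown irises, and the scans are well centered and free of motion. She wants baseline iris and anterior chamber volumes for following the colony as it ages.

Copying those reports would probably give her irises that are too small. Pigment hides the root, and the pupil border blends with the lens, so automatic tracing loses tissue. In people the shortfall can approach a tenth, with only about 1% excess in the chamber. I cannot assume those amounts for macaques.

I will therefore hand-correct every slice in a subset. Reaching the ciliary body junction matters most, as the outermost tissue carries the greatest weight. I will also recover the pupil border and posterior pigment layer, reposition the recess at the angle's apex, and repair the anterior lens line. She can review my outlines, especially the uncertain roots.

For N evenly spaced full-width slices, each volume is approximately π/N times the sum, over all 2N halves, of area multiplied by centroid distance from the scan axis. I will reexamine any shrinking iris or large chamber change. The average paired difference becomes our macaque offset, with adjusted values marked as estimates. If the differences scatter widely, every animal needs tracing.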